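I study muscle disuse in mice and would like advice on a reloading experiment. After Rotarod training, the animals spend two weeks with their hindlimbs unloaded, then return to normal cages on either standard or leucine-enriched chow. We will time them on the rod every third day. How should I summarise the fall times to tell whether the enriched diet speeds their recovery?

First distinguish mice that cannot stay on from mice that do not try, since refusals entered as zeros blur any diet effect. Before testing, define trying as a forepaw grasp with effort to remain aboard. Have a blinded observer record this separately from time.

Average the attempts, keeping 0 s for genuine inability. Leave the time blank if two rested retries bring no attempt. Plan to report refusals by diet and day, and to reanalyse them as zeros, because weakness may cause refusal. This definition is unvalidated, so confirm forelimb grip and have videos independently scored.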